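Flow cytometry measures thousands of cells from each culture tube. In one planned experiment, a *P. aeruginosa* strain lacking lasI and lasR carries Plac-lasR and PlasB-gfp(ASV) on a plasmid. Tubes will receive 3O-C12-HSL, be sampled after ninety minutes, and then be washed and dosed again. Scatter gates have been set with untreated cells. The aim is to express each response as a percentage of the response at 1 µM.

Switch to a ΔlasI strain that retains native lasR unless the plasmid demonstrably replaces it, because Plac-lasR can yield no measurable receptor activity. This does not happen everywhere, so compare both strains after six hours in solvent or 1 µM signal.

Use fresh, uninduced cells for each dose and sample through at least six hours. The tagged GFP can take roughly six hours to halve, so brightness builds slowly and outlasts washing.

Nor is 1 µM necessarily maximal. Survey log-spaced doses from 1 nM to 10 µM or beyond, establish the plateau, and then fill in around the midpoint.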